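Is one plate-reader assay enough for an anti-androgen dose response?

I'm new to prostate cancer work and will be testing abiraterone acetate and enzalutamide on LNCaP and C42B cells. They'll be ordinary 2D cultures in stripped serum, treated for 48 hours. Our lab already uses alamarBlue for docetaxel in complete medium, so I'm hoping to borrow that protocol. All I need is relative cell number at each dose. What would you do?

I'd make DNA the main readout. AlamarBlue works for docetaxel in complete serum, where it falls along with DNA. In your conditions, though, it goes up with dose while DNA and ATP are flat or slightly down. That happens with 10–20 µM abiraterone acetate in both lines and with enzalutamide in LNCaP. For enzalutamide in C42B, I can't tell you either way, so test it.

1. Set up replicate dose plates with solvent-matched vehicle wells. Reserve one for DNA, one for ATP and some wells for counts, because the first two assays involve lysis.

2. Include medium blanks for background, but don't treat a clean drug blank as validation. Abiraterone acetate has no effect on the fluorescence unless cells are present. Whether that also goes for enzalutamide is unsettled.

3. After treatment, inspect the cells and read alamarBlue in the vehicle and top-dose wells of the DNA plate. More signal from wells that look no more crowded is a red flag. Looks can't give the all-clear, however. LNCaP cells turn irregular at 20 µM abiraterone acetate but seem nearly normal at 10 µM, where the reading is already inflated.

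4. Remove the dye and run PicoGreen on the whole plate, including the wells you just read. Treated DNA divided by vehicle DNA is your estimate of relative cell number.

5. Cross-check with CellTiter-Glo on the second plate. Neither assay shows the misleading increase with either drug.

6. For each line and drug, work out R = (top-dose fluorescence ÷ vehicle fluorescence) ÷ (top-dose DNA ÷ vehicle DNA). If R exceeds one, you are getting additional signal per unit of DNA.

7. Count the reserved wells, since it is not a given that DNA and ATP mirror counts here. Then repeat on another day.

Borrow the docetaxel protocol only for pairings where R stays near one. Wherever it keeps rising with drug, plot DNA or counts.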